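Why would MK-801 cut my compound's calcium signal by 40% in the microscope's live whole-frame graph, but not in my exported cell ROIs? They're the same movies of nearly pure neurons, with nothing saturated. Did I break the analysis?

Probably not. My best bet is that both results are right, because they measure different parts of the neuron. Cell ROIs usually cover somata, while the whole frame includes the dendrites between them, which are dim but can cover enough area to dominate the response. Most NMDA receptors sit on dendrites, whereas somatic calcium often depends more on voltage-gated channels or stores. MK-801 could therefore remove much of the total signal while barely changing the somata.

To check, take one control and one MK-801 movie and export raw intensities for the whole frame, your combined cell ROIs, and everything outside them. Subtract each trace's own baseline, without dividing by it yet. The inside and outside traces, weighted by their share of the area, must add up to the whole frame. If the reduction lies outside, make a response-minus-baseline image and see what lights up. Signal along processes that fades with MK-801 supports the dendritic explanation.

If you instead see cell bodies you hadn't outlined, the cause is probably selection. Detecting ROIs by activity, or exporting only responders, drops the very cells that MK-801 silenced. Draw them from a baseline or transmitted-light image and keep them all.

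If the raw cell traces do show the reduction, your processing is removing it. Look for a background region containing neurites, which subtracts real signal, or scaling of each trace to its own maximum. Use a truly empty background and a fixed baseline from before compound addition. If even the exported whole frame shows no reduction, suspect autoscaling or a baseline shift in the live graph, and trust the raw numbers.

Should it turn out to be dendritic, report somata and neurites separately, using the same masking rule throughout and comparing across cultures. On your next run, add a 1 µM TTX condition with and without MK-801 to learn whether the NMDA component depends on network firing. Try several compound concentrations too, since somata may show MK-801 sensitivity only at higher ones. If imaging stays ambiguous, measure influx directly by calcium-45 uptake, testing compound and vehicle each with and without MK-801.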